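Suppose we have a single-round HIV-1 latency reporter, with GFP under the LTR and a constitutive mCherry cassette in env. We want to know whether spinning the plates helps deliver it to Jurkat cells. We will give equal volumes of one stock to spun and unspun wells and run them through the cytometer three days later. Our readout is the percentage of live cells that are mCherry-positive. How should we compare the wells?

Most of you would average the red percentages for each treatment and compare them, and you would be right.

Think about when this kind of construct gets us into trouble. Much of env lies in the intron between the tat/rev coding exons. A cassette there can starve the provirus of Tat and Rev, making it look latent because of how it was built. Labs differ in what they find, so anyone interpreting the silent cells should measure tat/rev RNA against the unmodified parent and move the cassette downstream if it falls far short. They should also compare constructs at equal total infection.

But look at what we are counting today. The red signal has its own promoter, and a transduced cell counts whether its LTR is on or off. Our answer does not rest on that cell making Tat or Rev. As for equalizing total infection, that would erase the very difference we came to measure.

So keep the reporter, set the red gate on untransduced cells, and adopt the spin if it consistently gives more red cells.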